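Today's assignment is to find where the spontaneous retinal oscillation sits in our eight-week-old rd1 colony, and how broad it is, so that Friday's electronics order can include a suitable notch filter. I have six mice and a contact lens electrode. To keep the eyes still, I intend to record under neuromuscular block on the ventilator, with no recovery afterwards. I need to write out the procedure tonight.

First I'll specify ketamine (87.5 mg/kg) plus xylazine (10 mg/kg), intraperitoneally, with no benzodiazepine. Urethane would be easier to maintain, but its handsome 7-8 Hz spike is slowed and about 4 Hz too narrow by comparison, so my notch would be wrong twice over. With ketamine/xylazine I expect 10-15 Hz, as in isolated retina, and a width near 5 Hz, even on the ventilator. Before paralysing any mouse, I'll establish top-up timing in unparalysed animals and arrange continuous heart-rate monitoring. These expectations rest on few mice, none awake, so I'll order a tunable notch.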